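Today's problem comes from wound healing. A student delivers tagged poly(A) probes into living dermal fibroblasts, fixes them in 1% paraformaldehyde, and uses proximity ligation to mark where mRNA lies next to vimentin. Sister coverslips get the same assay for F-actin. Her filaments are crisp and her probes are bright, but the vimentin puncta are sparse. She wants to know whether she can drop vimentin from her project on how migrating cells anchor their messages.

If she drops it now, she may be discarding contacts that her preparation failed to reveal. Paraformaldehyde can lower the mRNA-vimentin ligation signal, even in a cytoskeletal buffer, while the staining looks perfectly good. Crosslinks might hide epitopes, though that is untested.

Why did she use it? She wanted to protect the RNA. But her probes bound while the cells were alive, so she can choose the fixative for the protein. After 15 minutes of recovery in medium, the vimentin coverslips should get methanol for 10 minutes and acetone for 2, conventionally at −20 °C. Actin detected through phalloidin stays in paraformaldehyde.

The evidence rests on one antibody and cell line, so she should run both fixatives on about 30 cells each, then repeat. Each needs untagged probes and a control with vimentin disrupted. She should divide puncta by probe volume and keep the fixative giving the most specific signal with RNA and filaments retained.

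Even then, remember that these are relative measures. Fewer puncta than actin would not make vimentin unimportant.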